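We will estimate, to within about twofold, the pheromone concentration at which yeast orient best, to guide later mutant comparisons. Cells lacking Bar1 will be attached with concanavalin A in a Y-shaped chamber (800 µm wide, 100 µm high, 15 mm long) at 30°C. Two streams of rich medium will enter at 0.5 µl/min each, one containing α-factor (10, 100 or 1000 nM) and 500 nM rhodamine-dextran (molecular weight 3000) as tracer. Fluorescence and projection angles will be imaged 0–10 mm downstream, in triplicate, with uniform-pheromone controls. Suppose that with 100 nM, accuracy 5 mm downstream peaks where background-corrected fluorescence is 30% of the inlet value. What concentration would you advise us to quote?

Your direct conversion gives 30 nM, provided the dextran spreads like α-factor. The peptide is smaller, at about 1,700 daltons, and will diffuse somewhat faster, so it is worth sizing that error. A total flow of 1 µl/min through this cross-section gives a mean speed of about 0.21 mm/s, or 24 seconds to travel 5 mm. Taking rough diffusion coefficients of 150–200 µm²/s for the tracer and 300 µm²/s for α-factor, their spreading distances are about 85–100 and 120 µm. Where the tracer reads 30%, the pheromone should then be at roughly 33–36% of its inlet value. Even a much larger mismatch could only push it towards 50%, which is still within your twofold tolerance.

Loss of pheromone to cells or surfaces would have to remove around half of it to matter. That is unlikely with Bar1 absent, continuous replenishment, and rich medium supplying plenty of peptides to compete for adsorption sites.

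Concentration and steepness also vary together across the channel, so the peak identifies the best concentration in this particular gradient, and it could move with a substantially different profile. For guiding mutant comparisons at the same inlet concentration, flow and downstream distance, that is the value you need. Your 1000 nM runs will show how well it carries over to other gradients.

I would quote about 30 nM, with a twofold range of roughly 15–60 nM, and state that it was measured 5 mm downstream with a 100 nM inlet. Correcting for diffusion would move it to around 35 nM, which makes no practical difference at your intended precision.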